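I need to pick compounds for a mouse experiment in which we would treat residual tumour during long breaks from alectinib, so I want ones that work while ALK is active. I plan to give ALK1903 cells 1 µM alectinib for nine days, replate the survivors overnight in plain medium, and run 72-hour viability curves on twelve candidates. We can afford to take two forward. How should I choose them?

Blot phospho-ALK and total ALK from spare vehicle wells when you dose, beside untreated parental cells and persisters kept on alectinib. Expect a low signal, because ALK in these persisters is still suppressed a day after removal and returns by about two weeks. Ranking the overnight curves could therefore send forward compounds that fail once ALK comes back during a break.

If the signal is low, blot again at readout and label that ranking "in inhibitor-free medium, with ALK phosphorylation still low at dosing".

For the ranking you need, the first thing to try is a washout series, sampled on days 0, 1, 3, 7 and 15. As soon as phospho-ALK relative to total nears the parental level, run the candidates with and without alectinib. Include alectinib alone on these and parental cells, since tolerance may have faded by then.

If the cells are still tolerant, advance the two candidates that kill best without alectinib. If they are sensitive again, the curves no longer describe persisters, so do not use them to justify targeting persisters during the breaks.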